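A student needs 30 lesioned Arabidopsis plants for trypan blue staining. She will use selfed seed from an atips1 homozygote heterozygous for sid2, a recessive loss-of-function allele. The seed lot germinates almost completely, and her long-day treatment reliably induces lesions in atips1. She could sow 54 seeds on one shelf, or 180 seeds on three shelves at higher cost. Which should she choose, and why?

Model answer: Seed failure is the customary reason to sow generously, but this lot's germination makes it a minor concern.

The smaller sowing counts on heterozygotes to supply most of the affected plants, on the strength of how the allele behaves elsewhere. Dominance, however, must be determined afresh for each trait and background. When a response is all or nothing, a slight reduction in its trigger may be enough to prevent it.

For atips1, the evidence, though confined to one allele combination, is that losing one SID2 copy prevents lesions. Slightly reduced salicylic acid is the probable reason. Thus 54 seeds would give about 13 or 14 usable plants instead of the anticipated 40.

She should sow 180, because sid2 is a dominant suppressor here and the lesioned fraction, p, is 0.25. For about 97.5% confidence, the plant number N must make Np − 2√(Np(1−p)) at least 30. This requires about 165 plants, so 180 seeds leaves a small allowance for losses. She should expect around 45 lesioned plants, and can check by PCR that they carry two functional SID2 copies.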